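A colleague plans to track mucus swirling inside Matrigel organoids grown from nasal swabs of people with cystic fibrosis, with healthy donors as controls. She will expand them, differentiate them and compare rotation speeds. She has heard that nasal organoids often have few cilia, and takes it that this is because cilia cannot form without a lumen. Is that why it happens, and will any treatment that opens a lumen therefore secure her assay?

The effect she describes is real. Nasal swab organoids mostly stay solid during expansion or open a small lumen late, and those that remain solid develop hardly any visible motile cilia. That matters twice here, since swirling requires both a cavity and beating. A poorly ciliated culture could be mistaken for one with immovable mucus.

Her explanation is plausible, as the ciliated surface normally points inward in Matrigel. But the same pattern would appear if solid organoids were just immature, and maturation brought both lumens and cilia. She therefore cannot take an enlarged lumen as proof of ciliation, and must score beating separately.

There is a schedule that gives dense beating in healthy nasal lines. Its advantage over switching directly is uncertain, outcomes are inconsistent from lab to lab, and cystic fibrosis lines might respond differently. I recommend this pilot.

1. Expand one passage of every patient and control line for ten days, noting which cultures are solid.

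2. Move a few wells per line directly into PneumaCult-ALI with 10 µM DAPT.

3. Give matching wells four days in Advanced DMEM/F-12 containing 1% each of HEPES, GlutaMAX and penicillin/streptomycin, with no growth factors or inhibitors. Follow with 6–10 days in the same PneumaCult-ALI and DAPT.

4. Feed both arms every second day.

5. At 10 and 14 days after removing expansion medium, count the hollow fraction and the beating fraction among all organoids. Choosing only the handsome ones would conceal the failure she is looking for.

She should use a common route for patients and controls, so that culture history does not confound the comparison, and confirm beating before interpreting slow mucus. If the basal days clearly yield more beating organoids, she should adopt them for both groups. If the direct switch matches them, she should run the swirling study with that.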